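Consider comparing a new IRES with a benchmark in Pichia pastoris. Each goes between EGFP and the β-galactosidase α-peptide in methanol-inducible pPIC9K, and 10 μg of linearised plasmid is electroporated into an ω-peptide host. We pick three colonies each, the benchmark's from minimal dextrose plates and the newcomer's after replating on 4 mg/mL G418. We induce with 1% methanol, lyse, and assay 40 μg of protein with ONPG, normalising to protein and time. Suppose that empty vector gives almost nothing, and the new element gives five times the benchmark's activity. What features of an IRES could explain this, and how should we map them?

What does ONPG hydrolysis actually report? It tracks complemented enzyme, and hence the α-peptide made per unit of total protein, which depends on transcript abundance as well as initiation efficiency. The empty vector excludes host background but says nothing about gene dosage.

I notice that the colonies were selected differently. Minimal dextrose plates yield mostly single-copy His+ integrants, whereas 4 mg/mL G418 selects pPIC9K multicopy clones, often with roughly seven to twelve copies. If the new element were no better than the benchmark, I could easily see fivefold more activity from dosage alone. Normalising to protein and time leaves that untouched.

A cryptic promoter could also produce α-peptide without any IRES. I have no particular evidence for one, but extra copies would amplify it too.

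I would not attribute the difference to IRES features or start mapping yet, because copy number is the likeliest explanation. I would measure EGFP and cassette copy number in the existing clones, then compare verified single-copy integrants at the same locus, selected identically, using β-galactosidase relative to EGFP. If an advantage survives, and a promoterless construct and transcript analysis exclude separate α-peptide messages, I would map it with truncations, mutations of pyrimidine-rich tracts and the start context, and disruptive and compensatory stem mutations.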